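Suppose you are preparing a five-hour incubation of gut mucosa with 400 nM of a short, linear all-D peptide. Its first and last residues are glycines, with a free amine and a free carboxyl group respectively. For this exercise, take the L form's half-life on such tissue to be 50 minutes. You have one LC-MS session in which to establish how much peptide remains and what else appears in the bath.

**Question 1. What final concentration should you prepare for?**

Prepare for about 50 nM. Answering "nearly 400" overlooks that there is no D-glycine, so both ends remain open to mucosal peptidases despite the residues beside them. Provisionally multiply the L half-life by two, then calculate 400 × 2^(−300/100). Half-lives of 50 and 200 minutes bracket this at about 6 and 140 nM. Calibrate from 4 nM to above 400 nM, allowing for quench dilution.

**Question 2. Can the L form's main product serve as your only marker of breakdown?**

It cannot, because substitution may shift which end is cut faster. That marker could stay scarce while the parent disappears. Follow losses from each terminus and from both together.

**Question 3. How far should you trust the prediction?**

Treat it as a first guess, since its basis is narrow and other laboratories' findings vary. Check it with several samples in the first 200 minutes. Regress ln(concentration) on time, inspect for curvature, and take −0.693/slope as the half-life. Rising fragments help distinguish cleavage from uptake or adsorption.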